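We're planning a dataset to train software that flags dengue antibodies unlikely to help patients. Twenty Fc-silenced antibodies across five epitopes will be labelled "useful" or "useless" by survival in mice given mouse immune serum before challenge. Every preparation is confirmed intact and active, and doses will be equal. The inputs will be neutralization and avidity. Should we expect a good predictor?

Best answer: Degraded protein is the usual suspect for false negatives, but your quality checks cover that.

Look instead at how the labels are made. Each records performance against one particular adversary, while the inputs describe the antibody without it. A predictor built that way inherits the adversary's quirks and has no means of explaining them.

Your adversary is mouse serum, whose antibodies the treatments probably need to outcompete. Expect neutralization and avidity to track survival within an epitope class, but poorly across classes. Some "useless" labels may also mislead, since antibodies that fail against mouse serum can protect against human serum. The software would learn to throw those away.

Generate the labels with human convalescent sera, from at least two primary infections of non-challenge serotypes, piloting each dose and recording each donor separately. Add an input measured against the same serum at its peak enhancing dilution: the percentage of K562 cells infected with serum plus candidate, divided by that with serum alone. Below about 0.5 at 1,000 ng/mL provisionally predicts protection. The support is thin and unvalidated in patients, so recalibrate that cutoff against your own human-serum survival data.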